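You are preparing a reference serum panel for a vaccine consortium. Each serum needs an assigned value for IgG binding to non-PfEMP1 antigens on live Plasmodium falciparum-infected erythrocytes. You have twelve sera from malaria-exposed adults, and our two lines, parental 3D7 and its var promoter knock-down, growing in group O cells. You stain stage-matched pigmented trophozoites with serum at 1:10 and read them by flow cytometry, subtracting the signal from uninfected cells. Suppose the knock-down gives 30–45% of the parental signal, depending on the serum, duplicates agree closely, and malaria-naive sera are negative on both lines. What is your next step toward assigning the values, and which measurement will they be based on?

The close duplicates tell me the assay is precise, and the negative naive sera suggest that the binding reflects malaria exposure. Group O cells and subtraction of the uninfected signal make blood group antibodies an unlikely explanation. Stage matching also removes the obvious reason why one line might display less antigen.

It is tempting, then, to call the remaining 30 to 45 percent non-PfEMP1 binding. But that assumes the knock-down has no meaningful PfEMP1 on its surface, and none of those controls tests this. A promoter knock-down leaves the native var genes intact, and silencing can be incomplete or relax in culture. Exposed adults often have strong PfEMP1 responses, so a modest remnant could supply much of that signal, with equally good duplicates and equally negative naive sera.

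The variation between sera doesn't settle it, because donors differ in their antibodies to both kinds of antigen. What I need is a cell on which that remnant is no longer available to antibody. Waiting for a perfectly silent culture might never deliver one, and I have no line with PfEMP1 export deleted. That leaves stripping the surface, provided I can do it selectively.

Nothing in these readings tells me whether that is possible. Limited experimental evidence suggests that most PfEMP1 is unusually sensitive to trypsin, going at around 10 µg/mL, while RIFINs appear to withstand that and are cleaved at about a hundred times more. Binding to knock-down cells tends to fall substantially after such mild treatment. Residual PfEMP1 is the likely explanation, though loss of another sensitive antigen remains possible, and the size of the fall has to be measured for each serum.

My next step is to restain the panel on intact knock-down cells digested with 10 µg/mL trypsin for 15 minutes at 37 °C, then quenched with inhibitor and washed. The assigned value will be their fluorescence minus that of uninfected cells in the same tube. I would include mock and 5 µg/mL aliquots to see whether the loss levels off, and digest parental cells alongside to confirm that the enzyme worked. I am reasonably confident in this basis.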